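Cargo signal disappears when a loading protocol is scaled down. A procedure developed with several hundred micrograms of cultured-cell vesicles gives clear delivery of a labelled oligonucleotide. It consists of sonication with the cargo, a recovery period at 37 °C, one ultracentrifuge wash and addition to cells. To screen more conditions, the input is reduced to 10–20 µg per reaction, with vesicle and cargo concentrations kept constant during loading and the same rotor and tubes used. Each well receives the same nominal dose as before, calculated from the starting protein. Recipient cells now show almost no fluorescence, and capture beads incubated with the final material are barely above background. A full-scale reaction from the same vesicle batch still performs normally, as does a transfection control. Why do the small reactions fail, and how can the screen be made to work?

The small reactions are most likely being lost in the ultracentrifuge wash. Tube surface and wash volume have stayed the same, so adsorption and an invisible, easily disturbed pellet can now take nearly everything. Dosing from starting protein hides that loss, leaving both cells and beads with little material.

Sonication is the other candidate, because the same settings in a smaller volume can overheat, foam or damage the sample. To distinguish them, load one full-scale reaction and wash a 15 µg portion separately from the remainder. If that portion fails, the wash is responsible. If it works, reduce the sonication energy or use a cooled bath with a fixed volume. Tetraspanin staining on the beads also helps, since weak staining indicates vesicle loss, while normal staining without cargo indicates poor loading or leakage.

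For the screen, omit the wash. Load in a cell-compatible liquid such as Opti-MEM, using low-binding tubes, and add the whole mixture to cells. Most oligo probably stays free, so give control wells the same total input and buffer without vesicles. Wash the cells before reading and subtract the control's fluorescence.

Cleanup is still needed if free cargo enters cells readily or you must know the loaded dose. Use small size-exclusion columns or a 100 kDa centrifugal filter that passes free oligo, checking vesicle recovery first. Include a cargo-only mock with either method, and dose by particles measured after cleanup, recording fluorescence per particle.

If you must pellet, scale up or try much smaller tubes with BSA as a carrier, remembering that it invalidates protein assays. You can also rank conditions by capturing vesicles directly from the loading mix and washing the beads at low speed, then confirm the best on cells at full scale.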